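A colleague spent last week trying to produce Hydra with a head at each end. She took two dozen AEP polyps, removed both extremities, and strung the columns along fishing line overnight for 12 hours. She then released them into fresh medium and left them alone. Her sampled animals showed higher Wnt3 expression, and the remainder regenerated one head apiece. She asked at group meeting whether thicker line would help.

Repeat this with Basel or 105, and cut away the oral half when the 12 hours of threading end. Those strains form ectopic heads after injury, while AEP shares their Wnt induction without making the heads. The extra cut matters because a regenerating oral end inhibits the aboral wound, even in a responsive strain. Thicker line addresses neither obstacle. Count ectopic tentacles on day four. Keep an identically treated AEP group for comparison, since its failure with lengthwise threading is extrapolated from limited evidence on transverse wounds.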